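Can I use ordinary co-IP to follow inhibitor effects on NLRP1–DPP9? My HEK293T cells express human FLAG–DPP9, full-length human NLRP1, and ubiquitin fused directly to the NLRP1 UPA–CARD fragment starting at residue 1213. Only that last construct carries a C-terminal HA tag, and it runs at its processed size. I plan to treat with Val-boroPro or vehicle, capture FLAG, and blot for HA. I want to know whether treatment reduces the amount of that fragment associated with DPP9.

Reading the HA band without normalization could mistake lower expression or poorer bead recovery for displacement. With the usual controls, though, your co-IP suits the question.

Pull-downs become misleading when someone expects isolated, autocleaved FIIND to provide free UPA. The cleaved domain remains assembled, and its weak binary binding to DPP9 gives a signal without ternary complex, even with Val-boroPro present. Such preparations need separately expressed UPA. Your cells already make it, because ubiquitin removal releases UPA–CARD with its native N-terminus. Since HA marks only that fragment, binary binding by the full-length protein will not itself contribute an HA band.

Go ahead with matched treated and vehicle cultures, keeping the inhibitor in the treated sample's lysis and wash buffers. Divide recovered HA by recovered FLAG, confirm comparable inputs, and repeat with independent transfections. Findings on this complex are not uniform between labs, so first check that your vehicle signal clearly exceeds a control without FLAG–DPP9. Report the outcome as a change in association, since a blot will not establish stoichiometry.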